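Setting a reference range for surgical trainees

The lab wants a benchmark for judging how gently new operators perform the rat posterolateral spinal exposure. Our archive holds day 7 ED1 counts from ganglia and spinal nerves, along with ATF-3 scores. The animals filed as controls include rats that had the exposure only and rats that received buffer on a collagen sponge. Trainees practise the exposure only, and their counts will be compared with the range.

These counts arise from the operation plus anything implanted, since buffer-soaked collagen can attract macrophages into neighbouring ganglia and nerves, probably without contact.

1. Sort archived controls by whether they received a sponge, because pooling them can inflate the range and hide rough technique.
2. Build the range from exposure-only rats, because they match what trainees do.
3. Exclude sponge animals even when their ATF-3 scores match, because equal ATF-3 can accompany unequal macrophage recruitment.
4. Subtract the exposure-only mean from the sponge mean to check our material, because evidence across products is thin.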